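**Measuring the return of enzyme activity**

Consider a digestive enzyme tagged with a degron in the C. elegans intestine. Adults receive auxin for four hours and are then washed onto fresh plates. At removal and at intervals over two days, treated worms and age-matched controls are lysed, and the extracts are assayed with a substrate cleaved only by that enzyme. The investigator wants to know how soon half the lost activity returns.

A readout can keep falling after washout when it lies far downstream of the target, as locomotion may, and responds late to a continuing protein shortage. Here, substrate cleavage directly reports the active enzyme present at lysis, so there is no downstream delay to map. The ordinary analysis is appropriate. Normalise each rate to total protein and divide by the matching control. If the fraction remaining at removal is f, read off the time at which the curve reaches (1 + f)/2. If it never does, report that half-recovery takes longer than two days.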